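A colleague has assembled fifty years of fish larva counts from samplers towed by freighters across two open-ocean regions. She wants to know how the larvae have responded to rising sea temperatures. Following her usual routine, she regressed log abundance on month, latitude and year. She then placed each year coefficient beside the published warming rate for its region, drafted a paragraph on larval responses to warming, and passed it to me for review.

Records like these accumulate wherever freighters happen to sail, and shipping lanes change over decades. That can add a temperature trend roughly equal to the spatial gradient times the drift in position. Moving five degrees of longitude toward colder water, at 0.2°C per degree, over fifty years would contribute −0.02°C per year. This is enough to cancel or reverse regional warming, and her latitude and month terms cannot remove it. The draft therefore needs to establish that the sampled water warmed at all.

I would ask for the following in each region.

1. From one gridded temperature product, extract the cells and months sampled, binned and weighted like the larval counts. Separately extract all cells and months. If much of the region is icebound or far from the lanes, narrow both the region and the claims.

2. Fit both datasets with temperature = month effect + a × centered latitude + b × year + error.

3. Compare the two estimates of b and their intervals. This is the decisive check. Compare monthly means separately, because consistently cold samples can have the right trend, while matching seasonal cycles can accompany the wrong one.

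4. If the slopes differ, split each sampled temperature into its fixed long-term mean for that cell and month and the remaining anomaly. Refit both. A trend in the fixed means comes entirely from sampling, while the anomaly trend estimates local warming. Plot longitude against year, even if larval counts show no longitudinal pattern, and refit using consistently visited cells. These are suggested diagnostics, since route drift is a plausible but unconfirmed explanation for such mismatches.

5. If disagreement remains, report larval trends for the sampled locations only, and withhold attribution to regional warming until there is further evidence. The ships may have moved into different fish communities too.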